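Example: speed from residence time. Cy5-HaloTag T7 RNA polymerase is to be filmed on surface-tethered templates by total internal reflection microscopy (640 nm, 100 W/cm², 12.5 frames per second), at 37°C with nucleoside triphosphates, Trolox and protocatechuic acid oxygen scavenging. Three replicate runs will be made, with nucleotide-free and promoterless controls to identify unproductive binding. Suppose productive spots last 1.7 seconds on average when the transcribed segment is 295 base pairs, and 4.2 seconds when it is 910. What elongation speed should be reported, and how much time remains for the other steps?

Residence time is the sum of elongation time, which grows with length, and a fixed time for initiation and release. Subtracting the two measurements removes the fixed part, provided the templates share the same promoter and ending. The additional 615 base pairs take 2.5 seconds, giving 246 nucleotides per second.

Photobleaching could end spots early, shortening the longer dwell disproportionately and inflating this speed. Its importance depends on how the dye's lifetime compares with 4.2 seconds. A bleaching lifetime near 10 seconds would matter, since the true speed would then be about 170 nucleotides per second. However, with Trolox and working oxygen scavenging, Cy5 at this moderate intensity should last roughly tens of seconds to minutes. For a lifetime of 60 seconds, the corrected dwells would be about 1.72 and 4.35 seconds, giving 234 nucleotides per second, a change of 5%. Even 30 seconds would change it by only about 10%. Bleaching is thus likely to be a small bias, and immobilised labelled polymerase under the same illumination would supply a correction if greater precision were wanted.

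Time resolution is a smaller concern. Frames are 0.08 seconds apart, so the two dwells span about 21 and 53 frames. Few productive events will be missed, and any constant error in assigning their start and end cancels in the slope.

The elongation speed should be reported as about 250 nucleotides per second at 37°C, a reasonable value for T7 RNA polymerase. Elongation then takes 1.2 seconds on the short template and 3.7 seconds on the long one, leaving about 0.5 seconds in each case. That remainder covers promoter opening, initial transcription, promoter escape and release together. It cannot be divided among them from these data, and it excludes the wait for polymerase to bind.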